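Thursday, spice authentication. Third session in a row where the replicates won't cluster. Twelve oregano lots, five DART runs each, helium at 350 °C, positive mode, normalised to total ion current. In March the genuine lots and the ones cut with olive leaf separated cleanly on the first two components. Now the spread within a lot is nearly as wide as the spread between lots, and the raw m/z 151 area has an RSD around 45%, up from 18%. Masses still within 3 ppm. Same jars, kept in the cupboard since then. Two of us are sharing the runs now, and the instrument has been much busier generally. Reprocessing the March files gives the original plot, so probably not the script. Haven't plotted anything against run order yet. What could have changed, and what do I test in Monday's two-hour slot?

My best bet is that the two of us present samples differently, since amount, position and dwell time all change the profile, which normalising won't fix. Next is carryover or a dirty inlet from heavier use, or from our own oregano, since bare dried leaves can scorch and shed particles. Ageing is third: lost volatiles could bring lots closer, but explain the replicate scatter less well.

Before Monday, I'll plot raw m/z 151 and the PCA scores by operator and run order, and compare blanks with March. Then:

1. I'll spend 20 minutes checking geometry against March, inspecting the inlet for debris and running blanks and five thymol standards (also m/z 151). Dirty blanks or erratic standards implicate the instrument.
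2. For 40 minutes, we'll alternate on one well mixed lot, six runs each in our usual way, with blanks between. An offset or unequal scatter means technique, while shared drift means buildup.
3. For 30 minutes, we'll repeat with fixed loading, position and dwell time. If leaves scorch or shed, we'll run 10 mg for 30 seconds in a folded filter paper cone, clamped shut with its loaded tip on the gas axis, to retain solids while passing analytes. Paper can weaken minor ions, so adopting it means rerunning our reference lots. An RSD near 18% makes that our written method.
4. The last 30 minutes go on one genuine and one adulterated lot. Tight replicates with weak 151 and poor separation suggest ageing (if also seen without paper), so I'd need fresh material, frozen in airtight portions.

If step 1 fails, I'll swap in a ceramic tube cleaned beforehand and repeat it. If only the leaf stays erratic, I'll move to extracts with an internal standard on mesh.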